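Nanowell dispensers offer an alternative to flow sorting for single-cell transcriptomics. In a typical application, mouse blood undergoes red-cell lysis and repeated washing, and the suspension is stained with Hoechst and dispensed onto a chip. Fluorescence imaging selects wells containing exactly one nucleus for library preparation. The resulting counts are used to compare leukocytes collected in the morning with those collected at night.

Selection here counts nuclei, so surviving red cells go unseen. Their globin transcripts may reach a large minority of acceptable libraries, too many to discard as outliers. Rates on chips are uncertain and should be measured. Score each well as the mean log(counts per million + 1) of Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Divide the histogram into categories at its valleys, leaving the score continuous if none appear. Retain adequately sequenced leukocytes and include this covariate when comparing collection times, because globin consumes reads otherwise available to leukocyte genes.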